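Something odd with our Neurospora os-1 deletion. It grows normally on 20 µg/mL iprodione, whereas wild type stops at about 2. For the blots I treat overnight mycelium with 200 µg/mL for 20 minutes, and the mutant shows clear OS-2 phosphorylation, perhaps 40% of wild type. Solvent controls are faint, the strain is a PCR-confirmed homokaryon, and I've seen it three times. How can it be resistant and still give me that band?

My best bet is that 200 µg/mL activates OS-2 by a route that doesn't need OS-1. You showed resistance at 20 µg/mL but blot at ten times that, and a hundred times what stops wild type, so the results needn't conflict. A resistant sensor mutant can be silent near the growth-inhibitory dose yet respond partly to a large excess. The route is unknown, but your dose is well above iprodione's water solubility, and membrane or oxidative stress is plausible. Your solvent controls wouldn't capture that.

The other good possibility is that the mutant responds even at lower doses, but too weakly or briefly to stop growth. These fungicides kill through sustained pathway activation and glycerol accumulation, which one 20 minute sample can't show. Less likely, the band is another MAP kinase, as MAK-2 runs close to OS-2. With a confirmed homokaryon and solid resistance, I wouldn't remake the strain.

To separate these, treat both strains with 0, 2, 20 and 200 µg/mL for 20 minutes, and add 60 and 120 minute samples at 20 µg/mL. I'd expect the mutant to stay at its own solvent baseline at 2 and probably 20. Keep solvent constant, check for precipitate, and normalize to total OS-2. Include an os-2 deletion at 200 µg/mL if you have one, since the band should vanish. Losing it in an rrg-1 deletion too would suggest the bypass enters at or above that response regulator. Filter and freeze within seconds, because harvesting itself can activate OS-2.

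If the mutant responds only at 200, it's a high-dose effect. Judge OS-1 dependence at the lowest dose that gives a strong wild-type signal, and report the range where it holds. The cutoff may shift, so titrate again if you change culture age, medium or timing. If the mutant responds at 20 but fades while wild type stays on, duration probably explains the resistance. If it stays on too, measure glycerol after about four hours and test growth in the same liquid medium, since established mycelium may behave differently from conidia on plates.

Fludioxonil makes a useful cross-check, because it acts through OS-1 at concentrations where it stays dissolved. Use about 1 and 10 times the dose that stops your wild type, since an excess can bypass the sensor too. A wild-type band with a flat mutant lane would show that the usual fungicide response is gone.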